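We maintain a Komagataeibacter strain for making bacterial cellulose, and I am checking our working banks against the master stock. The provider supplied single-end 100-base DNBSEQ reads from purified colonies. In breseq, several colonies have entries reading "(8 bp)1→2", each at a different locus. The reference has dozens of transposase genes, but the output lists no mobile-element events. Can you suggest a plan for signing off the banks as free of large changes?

Reclassify those eight-base duplications as probable kilobase-scale insertions before signing anything. An insertion sequence often sits between two copies of its target, and breseq can report the extra copy while omitting the element. One length recurring at unrelated loci is the warning, and your reads are too short to cross an element on any instrument.

Next, examine each site's reads, including their clipped ends. If the two flanks run into opposite ends of an element, record an insertion. If single reads hold both copies side by side, with unique sequence beyond each, record a tandem duplication. Resolve doubtful sites by flanking PCR beside the master stock.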